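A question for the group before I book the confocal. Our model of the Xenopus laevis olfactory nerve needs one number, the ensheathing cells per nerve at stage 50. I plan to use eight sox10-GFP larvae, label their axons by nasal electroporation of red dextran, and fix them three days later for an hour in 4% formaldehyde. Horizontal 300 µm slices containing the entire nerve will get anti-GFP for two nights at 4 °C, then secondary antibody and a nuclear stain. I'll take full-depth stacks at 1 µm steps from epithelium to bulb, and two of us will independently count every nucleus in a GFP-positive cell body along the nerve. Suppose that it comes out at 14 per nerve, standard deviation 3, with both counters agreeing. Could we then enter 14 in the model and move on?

Agreement between counters tells me that the images are readable, but both people could be missing the same cells. Truncation is unlikely, since the slices contain the entire nerve, and 1 µm steps will sample each nucleus several times. Counting nuclei also avoids having to untangle overlapping processes. Antibody penetration gives me pause at 300 µm, but two nights in lightly fixed larval tissue is reasonable, and native GFP should contribute some signal.

The model wants an ordinary stage 50 nerve, whereas these will have been electroporated three days earlier. I take stage 50 to mean the stage at fixation. Injury to receptor neurons could still alter the glia around their axons. I have no evidence that it will, but electroporating only one nostril gives me an untreated comparison at no cost.

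The larger gap is that the model wants all ensheathing cells, and I would be counting those that express a transgene. Sox10 is a sound marker of the lineage, but a reporter need not be active in every cell, and nothing stated establishes its coverage here. Antibody cannot reveal GFP that was never made. Labelling a similar fraction in each larva could give 14 with a standard deviation of 3 just as easily as complete labelling could.

The planned stacks can test this. Olfactory receptor neurons keep their cell bodies in the epithelium, so nuclei within or hugging the axon bundle are candidate ensheathing cells, although some may belong to fibroblasts, immune cells or migrating neurons. Few GFP-negative nuclei would leave little room for an undercount, while many would leave the total unresolved.

I am confident that 14 would describe the GFP-positive cells, but unsure that it would be the total. I would book the confocal, electroporate one side, and count the GFP-negative nuclei too. I would enter 14 only if those are rare and the two sides agree.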